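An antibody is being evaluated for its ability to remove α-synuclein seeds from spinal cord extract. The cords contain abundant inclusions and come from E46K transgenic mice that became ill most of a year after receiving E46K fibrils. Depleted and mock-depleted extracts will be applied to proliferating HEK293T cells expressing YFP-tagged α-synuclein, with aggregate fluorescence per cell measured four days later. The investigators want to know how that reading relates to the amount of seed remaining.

The usual choice, a sequence-matched E46K reporter, may read blank even before depletion. Suppose aggregates grow at rate k and cells double in time T. Aggregate per cell then follows A(t) = A(0) × exp[(k − ln 2/T)t]. With daily division, signal grows only if k exceeds about 0.7 per day.

The reporter therefore needs speed as well as compatibility. Use full-length α-synuclein–YFP with E46K to fit the seed and A53T to raise k. This model remains untested, so first confirm that undepleted extract scores clearly above control cord.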